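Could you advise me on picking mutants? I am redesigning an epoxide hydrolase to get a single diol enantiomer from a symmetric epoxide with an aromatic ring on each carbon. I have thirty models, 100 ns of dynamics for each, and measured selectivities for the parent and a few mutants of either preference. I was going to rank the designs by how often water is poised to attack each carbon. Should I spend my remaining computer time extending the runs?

Your measured selectivities arise from a race between two transition states, each with water about 2.4 Å from carbon. Your simulations stop near 2.8 Å, apparently before the rings' clashes and conjugation decide the winner. Even converged pose counts can therefore pick the enantiomer at chance level. I would spend the time on DFT.

Start with your measured enzymes. Extract 300–350 atoms covering substrate, water, catalytic residues and pocket, protonate according to the mechanism, cap with hydrogens, and anchor selected edge atoms.

Optimize the reactant and both transition states using B3LYP-D3(BJ)/6-31G(d,p), trying different substrate orientations. Compute frequencies, zero-point energies and SMD solvation (dielectric 4) there, and add both corrections to 6-311+G(2d,2p) single points. With ΔΔE defined as unwanted minus wanted, ee ≈ tanh(ΔΔE/2RT).

This approach has had little testing, so continue only if it reproduces your known reversals, and let its errors define a tie. Then run as many designs as possible, without filtering on counts. Pick those with large positive gaps and accessible barriers, believing the sign more than the magnitude.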